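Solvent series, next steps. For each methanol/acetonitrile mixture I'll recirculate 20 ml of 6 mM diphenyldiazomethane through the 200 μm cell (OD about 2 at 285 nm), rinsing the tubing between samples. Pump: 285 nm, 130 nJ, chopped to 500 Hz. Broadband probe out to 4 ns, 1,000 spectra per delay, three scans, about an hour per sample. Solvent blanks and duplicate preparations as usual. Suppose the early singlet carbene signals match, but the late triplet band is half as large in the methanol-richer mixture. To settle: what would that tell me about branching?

The first consideration is whether an hour of recirculation changes the sample. The reservoir contains 120 μmol of precursor. A 130 nJ pulse at 285 nm carries about 1.9 × 10¹¹ photons, and 1.8 million pulses deliver roughly 0.56 μmol. Even with complete absorption and unit quantum yield, only about 0.5% is consumed. Methanol cannot run out either, since even 1% by volume supplies about 5 mmol. Depletion and product accumulation are far too small to explain a twofold change.

The second is whether the late band measures triplet formation or survival. Intersystem crossing takes roughly a few hundred picoseconds in acetonitrile, so branching finishes well within 4 ns. Quenching by dissolved oxygen takes roughly 100 ns. Triplet loss through reaction with methanol is also much slower than singlet trapping, although it can cause some decline over nanoseconds in methanol-rich mixtures. Halving the band by 4 ns would require a lifetime near 6 ns, which would be obvious in the recorded traces. Comparing amplitudes just after the rise minimizes this contribution.

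Matching early signals indicate equal starting singlet populations, so the halved band means that about half as large a fraction reaches the triplet in the methanol-richer mixture. The remainder is intercepted by methanol before crossing, ultimately giving the ether. The triplet yield is the crossing rate divided by the total singlet loss rate, so an unchanged crossing rate would imply roughly twice as fast a singlet decay. The ratio alone gives neither absolute yields nor the trapping mechanism.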